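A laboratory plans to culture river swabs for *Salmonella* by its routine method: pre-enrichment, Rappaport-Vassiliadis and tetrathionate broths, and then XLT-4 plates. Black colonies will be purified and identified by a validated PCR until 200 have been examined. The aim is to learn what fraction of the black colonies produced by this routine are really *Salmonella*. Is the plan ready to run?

The familiar worry that PCR detects dead cells does not apply, since the template comes from purified, growing colonies.

A subtler concern is that both routes depend on selective enrichment, and tests with a common weakness can miss the same things. Indeed, both broths can lose waterborne *Salmonella*, possibly stressed cells, that would grow from pre-enrichment streaked directly onto XLT-4. A prevalence survey needs that extra plate before calling any swab negative.

Here, however, no swab is being declared negative. The denominator is the colonies that the routine delivers, and cells lost in the broths were never part of it. Run the plan as written, reading the plates after 24 and 48 hours at 37°C, and report confirmed colonies as a fraction of those tested.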